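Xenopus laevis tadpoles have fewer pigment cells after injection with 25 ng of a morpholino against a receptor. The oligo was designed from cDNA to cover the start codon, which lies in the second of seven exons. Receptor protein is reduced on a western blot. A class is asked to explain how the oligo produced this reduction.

**1. Does the blot demonstrate blocked translation?**

No. Mis-splicing could also deplete the receptor.

**2. What could genomic mapping reveal?**

A target entirely inside exon 2 could cause its skipping, removing the start codon. One crossing a junction could cause intron retention through about 12 consecutive paired bases, though evidence remains slight.

**3. Which experiment checks both?**

Perform RT-PCR between exons 1 and 3 at 25 ng, using DNase-treated RNA, control siblings and controls lacking reverse transcriptase. Sequence shorter or longer products. Quantify normal message against a reference, because abnormal transcripts may decay.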